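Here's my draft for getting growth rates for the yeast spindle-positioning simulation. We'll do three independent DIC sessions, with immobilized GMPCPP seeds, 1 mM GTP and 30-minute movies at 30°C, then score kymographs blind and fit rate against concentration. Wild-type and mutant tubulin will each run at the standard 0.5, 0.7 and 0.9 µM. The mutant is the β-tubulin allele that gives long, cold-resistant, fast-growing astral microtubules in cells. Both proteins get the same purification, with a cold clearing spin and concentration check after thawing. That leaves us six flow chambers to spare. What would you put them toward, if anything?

Those concentrations are sensible for wild-type yeast tubulin, which assembles at much lower levels than brain tubulin. Your mutant, though, makes long, cold-resistant, fast-growing microtubules, which suggests that its critical concentration may be lower still. A range in which wild type grows only from seeds could be one in which the mutant also nucleates spontaneously.

That matters because your fit assumes that the tubulin you added is still free in solution. If the mutant forms polymer or oligomers throughout the chamber on warming, the seeded ends will see less than the nominal concentration, with the largest shortfall at 0.9 µM. You could get perfectly scorable kymographs and an artificially shallow slope, then give the simulation a mutant that grows too slowly. The cellular phenotype could instead depend on regulatory proteins, so this is a risk rather than a certainty.

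Cold-resistant material surviving the thaw is less troubling, since the spin removes large assemblies and the concentration check accounts for the loss. Both happen before warming, however, so neither tells you what stays soluble at 30°C. Blind scoring and independent sessions deal with observer bias and daily variation, but depletion would recur in every session. Even steady growth over 30 minutes wouldn't exclude it, because much of the loss could occur before recording starts.

More replicates at the same concentrations would therefore add little. Lower concentrations would help, because nucleation falls much more steeply with dilution than elongation does. They would both test the standard range and give you usable points if it fails.

Put the six chambers toward the mutant at about 0.2 and 0.35 µM, one of each per session, and look for unseeded microtubules on and above the surface in every mutant chamber. If there are none and all five concentrations fall on one line, fit them all. If the upper chambers show unseeded polymer or flattening rates in the first session, exclude those concentrations and move their chambers into the lower range for the remaining sessions.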